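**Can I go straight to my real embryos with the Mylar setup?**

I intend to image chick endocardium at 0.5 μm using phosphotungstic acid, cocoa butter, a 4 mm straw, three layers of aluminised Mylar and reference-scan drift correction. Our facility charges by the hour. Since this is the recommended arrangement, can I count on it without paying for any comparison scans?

It is the right starting point. On a Skyscan 1272 at 40–60 kV with no internal filter, that combination resolves the endocardium at 0.5–0.6 μm. Use about 120 μm of film altogether and set the exposure with it fitted. Keep both measures, since drift correction handles shifts but cannot undo changes of shape.

How much the film adds on your scanner needs checking, particularly if the beam is already filtered. It takes four scans at identical settings. Run one spare with the film and then without, and another without and then with. Compare mainly sharpness and signal, as collapse can survive into the second run. If the second run always loses, suspect cumulative damage that could disguise a gain.

Also budget for confocal imaging before CT preparation if heart shape matters, because wrapped embryos still show shrinkage and collapsed lumens.

Pay for the four scans. Keep the film if it wins twice, and leave it off if bare straws do equally well in both orders.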